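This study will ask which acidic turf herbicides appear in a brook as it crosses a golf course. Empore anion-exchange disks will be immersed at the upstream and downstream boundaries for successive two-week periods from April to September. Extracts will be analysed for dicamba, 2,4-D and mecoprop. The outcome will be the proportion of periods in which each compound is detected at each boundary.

All fortnightly disks will carry a 0.2 µm polyethersulphone membrane, which lets these herbicides through without noticeable lag. Left bare, disks can begin deteriorating after roughly seven days in river water, complicating extraction. Nothing firmer than laboratory anecdote supports this, but the precaution is inexpensive.

Any bare-disk sampling will follow a durability check in the brook, begin with trial screens of one to four days and be reported separately. Disk condition will be logged at retrieval, and detection frequencies will be calculated from covered samplers alone.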